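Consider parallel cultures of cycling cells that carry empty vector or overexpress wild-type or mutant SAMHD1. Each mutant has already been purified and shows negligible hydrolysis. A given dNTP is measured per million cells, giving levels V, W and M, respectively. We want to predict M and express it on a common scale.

Pools reflect synthesis, consumption and hydrolysis. Added wild type lowers the pool by V − W and a mutant by V − M, so retained depletion is R = (V − M) / (V − W).

Purified activity suggests R = 0. However, cellular conditions might compensate for weak activation, although they cannot repair a catalytic site. Thus, expect W < M < V for allosteric D137A, and use catalytic D207N at matched expression as the null.

This explanation is untested and observations differ between laboratories, so check both mutants' R across independent transfections.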